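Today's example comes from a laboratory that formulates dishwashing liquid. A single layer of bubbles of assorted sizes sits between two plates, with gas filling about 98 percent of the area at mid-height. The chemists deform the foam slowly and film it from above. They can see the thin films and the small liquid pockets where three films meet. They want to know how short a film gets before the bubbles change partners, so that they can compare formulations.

Take the threshold from the movies, at the moment a film begins its rapid collapse. For many events, plot flat length, pocket width and pocket center separation against time, and mark where the shrinking accelerates. Repeat with a faster camera and a different shear rate to see whether that point moves. Measure the gas fraction φ at mid-height in every movie, or a difference in wetness could pass for a difference in chemistry.

Why not just calculate it? The classical center separation, 2.0√((1−φ)/ρ) for ρ bubbles per area, assumes that films shrink smoothly until the pockets touch. In dense, confined emulsions, contacts can give way with roughly one pocket width still flat, about doubling that separation. This happens under slow driving and without adhesion, so a leftover length does not demonstrate stickiness.

That evidence comes from one emulsion system. For foam, treat one pocket width as a first guess that your images must test. And at this wetness, stay with imaging, because the larger cutoff would exceed what polydisperse vertex simulations handle reliably.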